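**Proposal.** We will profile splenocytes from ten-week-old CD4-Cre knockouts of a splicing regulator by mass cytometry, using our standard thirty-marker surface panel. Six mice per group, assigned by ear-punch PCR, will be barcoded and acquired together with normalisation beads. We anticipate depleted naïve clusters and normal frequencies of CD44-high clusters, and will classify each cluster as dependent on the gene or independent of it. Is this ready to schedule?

**Review.** The design infers each cell's genotype from that of the animal, although the deletion occurs cell by cell and is expected to be costly. Under those conditions, the occasional cell that stays intact has an advantage, and its descendants can fill the very gap that the experiment was meant to reveal.

Here the depleted naïve clusters signal the gap, and T cells that expand into it become CD44-high. Thirty surface markers won't establish their origin, since escapees can display the same ones as other memory-phenotype cells. Clusters scored as independent of the gene might consist wholly of cells that kept it. The instrument also destroys what it measures, so those cells cannot be genotyped afterwards.

Please amend the plan before booking. When a CD4-Cre line loses naïve cells but keeps CD44-high ones, refilling by undeleted cells is the first explanation to exclude, and neither young age nor normal frequencies excludes it. Reserve part of each spleen for fluorescence sorting into naïve, CD62L−CD44+ and CD62L+CD44+ fractions of both CD4 and CD8 cells. Run floxed-versus-deleted PCR on all six, quantify mixed fractions by qPCR, and subtract intact cells from the absolute counts. Describe any cluster that retains the gene as outgrowth following mutant cell loss.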